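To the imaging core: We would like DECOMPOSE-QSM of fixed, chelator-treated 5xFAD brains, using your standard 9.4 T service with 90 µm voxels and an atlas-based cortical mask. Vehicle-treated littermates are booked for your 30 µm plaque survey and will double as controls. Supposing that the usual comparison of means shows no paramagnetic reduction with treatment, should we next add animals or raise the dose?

Your two bookings would view the groups at different levels of detail. When small sources merge into their surroundings, a decomposition can acquire a systematic offset, which replication won't remove.

In fixed amyloid cortex, 90 µm voxels give more paramagnetic signal than 30 µm voxels, along with less diamagnetic signal. The probable explanation is that small plaques and their fields are inadequately captured. Your treated brains would receive that upward shift, which resembles extra iron and could conceal a working chelator.

Before changing dose or numbers, have us match the resolutions. Ideally we would scan the treated brains at 30 µm. Alternatively, we can crop the control k-space to 90 µm, keeping field of view and physical kernel sizes constant, and reconstruct afresh from unwrapping onward. Please ask us to retain the complex data, and base your next experiment on that matched comparison.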